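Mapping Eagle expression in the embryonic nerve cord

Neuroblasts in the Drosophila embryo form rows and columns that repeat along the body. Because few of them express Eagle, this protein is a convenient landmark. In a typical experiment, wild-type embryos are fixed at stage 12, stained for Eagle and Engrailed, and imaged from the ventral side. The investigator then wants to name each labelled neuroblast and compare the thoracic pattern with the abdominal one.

Expect five Eagle-positive neuroblasts per thoracic hemisegment and four per abdominal hemisegment, counting the abdominal NB6-4 glioblast. The classical list omits a thoracic cell, provisionally called NB3-4, which occupies the expected position of NB3-3. Naming by position therefore selects the wrong cell, and neither Eagle nor Engrailed reveals the mistake.

1. Add Msh (Drop) to the stain, with Deadpan if possible to exclude progeny.
2. Set aside the posterior, Engrailed-positive NB6-4 and NB7-3. Three cells should remain in the thorax and two in the abdomen.
3. Name the Msh-negative cell NB3-3. Ems staining confirms it.
4. Name the Msh-positive cell immediately medial to thoracic NB3-3 as NB3-4.
5. Name the Msh-positive cell anterolateral to NB3-3 as NB2-4.

The same embryo's abdomen provides a control, since it should lack the medial Msh-positive cell. These expectations do not extend to later stages, Hox mutants, or gnathal and terminal segments. Evidence for the fifth cell is still limited, so establish by hand scoring how often you detect it. Record markers beside names, because other maps use "NB3-4" differently.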